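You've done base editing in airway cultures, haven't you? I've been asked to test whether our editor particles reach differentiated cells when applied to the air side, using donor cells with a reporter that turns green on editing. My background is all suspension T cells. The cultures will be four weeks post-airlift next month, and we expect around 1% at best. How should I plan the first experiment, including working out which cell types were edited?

I haven't done bench work myself, but I'd use flow cytometry to measure editing and intact whole mounts to locate and identify the cells. At 1% or less, sections will catch too few positives.

1. Use three inserts per condition per readout, with vehicle and two doses. Include a non-targeting guide, plus a positive control of the same donor's cells dosed submerged on plastic. Inserts pretreated with EGTA to open junctions help show whether access is limiting.

2. Check for beating cilia and measure resistance, typically a few hundred ohm cm² after blank subtraction. The day before dosing, remove mucus with two 10 minute washes in warm PBS containing calcium and magnesium, then rinse again just before dosing.

3. Apply 30 to 50 µL per 6.5 mm insert for four hours, then remove it to restore the air interface. Pipette against the wall, since scratches expose basal cells. Recheck resistance afterwards.

4. Read out at about seven days, feeding basolaterally as usual. Much longer allows edited basal cells to differentiate, confusing the result.

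5. For imaging, fix in 4% paraformaldehyde for 20 minutes, permeabilise and cut out the membrane. Stain for GFP, ZO-1 and nuclei, dividing pieces between acetylated tubulin (ciliated), MUC5AC (goblet), SCGB1A1 (club) and KRT5 (basal). Mount with a spacer, tile the membrane, then take confocal stacks through positives. Score the rim and damaged patches separately, because delivery there may not reflect entry through an intact surface. Also use side views to tally positives above the ZO-1 belt separately, since stray unpolarised cells may be easier to edit and flow cannot distinguish them. They could also have been edited within the sheet and then expelled, so if there are many, check undosed inserts, an earlier time point and apical washes.

6. For flow, dissociate from both sides with Accutase or TrypLE for 15 to 30 minutes, filter and add a viability dye. Aim for 50,000 live singlets, giving 50 positives at 0.1%. These cells are much more autofluorescent than T cells, so plot GFP against an empty channel. Sequence sorted positives to confirm editing, as bulk Sanger will miss 1%.

Practise dissociation and staining on spare inserts now. Ciliated cells are easily lost during dissociation, so trust imaging for the cell type proportions.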